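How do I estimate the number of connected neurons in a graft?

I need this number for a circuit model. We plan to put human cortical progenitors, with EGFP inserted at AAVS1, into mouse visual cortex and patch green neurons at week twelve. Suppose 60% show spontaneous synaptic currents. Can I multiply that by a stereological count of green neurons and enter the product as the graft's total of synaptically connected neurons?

Both of your inputs arise from choosing cells that are bright enough to see. In human cortical grafts in mouse cortex, some neurons express little or no EGFP even from AAVS1, so they enter neither your count nor your recordings. Support for this comes from unquantified tissue staining, which gives you no ready correction factor.

Base the stereology on fixed sections stained for STEM121 (human cytoplasm) and MAP2 (neurons), using non-green secondaries. Select double-positive cells with the green channel hidden to estimate the total, N. Then reveal native EGFP and score the clearly green fraction, f. During patching, fill cells with Alexa Fluor 594 for later STEM121 confirmation.

Your supposed result would support 0.6 × f × N connected EGFP-positive neurons. Using 0.6 × N would assume that dim neurons receive input equally often, which is unsettled, and MAP2 staining does not establish connectivity.

Enter 0.6 × f × N in the model as connected EGFP-positive neurons, and list the other (1 − f) × N graft neurons as having unmeasured input.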